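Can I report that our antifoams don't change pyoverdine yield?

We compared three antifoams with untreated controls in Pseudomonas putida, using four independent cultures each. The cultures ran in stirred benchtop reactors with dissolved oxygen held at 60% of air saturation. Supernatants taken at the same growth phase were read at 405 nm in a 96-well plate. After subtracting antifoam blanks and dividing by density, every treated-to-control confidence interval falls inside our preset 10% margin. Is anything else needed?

Your dissolved oxygen was held at 60% while the cells grew, and that is the deciding detail. Negative pyoverdine results deserve a flask retest when they come from cultures grown in wells, where poor aeration may depress control production and mask an inhibitor. Your cells were well supplied, and the microplate served only as a cuvette. Go ahead and report no substantial effect at the tested doses under those reactor conditions, giving each ratio, its interval, and your margin.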